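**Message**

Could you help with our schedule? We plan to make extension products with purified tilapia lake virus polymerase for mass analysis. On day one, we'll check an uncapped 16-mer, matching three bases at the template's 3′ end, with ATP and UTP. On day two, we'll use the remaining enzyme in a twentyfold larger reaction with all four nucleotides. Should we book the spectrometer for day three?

**Reply**

Your rehearsal leaves out reagents that will be present when you commit the enzyme. Any such reagent may take something that the intended reactant needs. Chemists see this when tetramethylpiperidine, added just as a base, seizes the intermediate meant for another secondary amine and cuts the yield of guanidine.

For you, the prize is the polymerase's +1 site. Template base 2 sits there, while base 3 is held aside, so your primer cannot settle properly. CTP pairs with base 2 and probably takes its place. Day one may give an encouraging faint band, and day two could consume your enzyme for no detectable product. You wouldn't even get unprimed RNA to analyse.

A primer reaching past +1 can pass without the matching nucleotide and fail with it. Order one with two matches, ending opposite base 2, since fitting the held template counts for more than a stronger duplex. On day one, run small reactions with ATP and UTP, with CTP added, and with all four. Scale up and confirm the booking once the complete mix gives long products.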